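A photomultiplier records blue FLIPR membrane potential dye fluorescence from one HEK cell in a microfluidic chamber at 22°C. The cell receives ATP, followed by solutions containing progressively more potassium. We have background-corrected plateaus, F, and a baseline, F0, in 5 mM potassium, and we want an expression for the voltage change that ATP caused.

Use a Nernst fit above 10 mM K⁺, checking the apparent dye charge, z, against −0.7.

Dye partitioning gives ln(F/F0) = −zΔV/25.4. Nernst gives ΔV = 25.4 ln(K/5) + constant, in millivolts. Therefore ln(F/F0) against ln(K/5) has slope −z, and ATP's ΔV = 25.4 ln(F/F0)/|z|.

Though lightly tested, this can match clamping within about 10%. It requires K⁺ dominance, which is uncertain even in HEK cells. Weaker depolarisation lowers the slope, so verify electrically when |z| is well below 0.6: estimates may be doubled or worse. Conversely, |z| ≥ 1 suggests underestimation, which guessed Goldman-Hodgkin-Katz permeabilities can cause.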